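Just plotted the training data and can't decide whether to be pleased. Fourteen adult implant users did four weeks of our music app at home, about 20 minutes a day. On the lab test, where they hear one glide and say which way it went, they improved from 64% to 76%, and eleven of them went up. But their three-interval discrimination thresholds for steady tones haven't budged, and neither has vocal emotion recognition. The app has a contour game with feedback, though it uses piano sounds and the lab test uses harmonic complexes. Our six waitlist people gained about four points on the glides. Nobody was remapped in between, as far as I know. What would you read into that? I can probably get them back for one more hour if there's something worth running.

Be modestly pleased. It looks like they've learned to identify pitch direction and carried that from piano to a new timbre, with no sign yet of sharper pitch resolution or wider benefit. The gain to report is eight points over the waitlist, and with only six controls its confidence interval may well include zero. Compare the groups' final scores with baseline as a covariate, since eleven improving could partly reflect retesting.

My bet is that they got better at labelling changes they could already hear. Listeners tend to call high glides rising and low ones falling, and feedback may have weakened that habit. They might also have learned a shortcut, such as judging the final pitch or loudness, or simply be trying harder after four weeks' investment.

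The hour is worth using, for both groups. Spend ten minutes on the original glides for retention, then twenty on glides with centre frequency roved over an octave and small random level ramps. Give another twenty to picking the odd direction out of three such glides, all spanning the same frequency range within a trial so that height can't mislead them. That leaves ten for breaks. Skip feedback, and ask about remaps and program changes.

If accuracy survives roving, shortcuts are unlikely to explain the gain. Roving doesn't stop people answering by height, though, so plot accuracy against centre frequency separately for rises and falls. Opposite slopes reveal the habit, and if your original glides varied in height, check whether training flattened those slopes. If controls can discriminate glides they can't label while trainees manage both, that favours labelling, though without baselines it's only suggestive.

Check the app logs too, for whether gains track time on the contour game. If it stays ambiguous, train the waitlist six as a cheap replication, and use an active control next time.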